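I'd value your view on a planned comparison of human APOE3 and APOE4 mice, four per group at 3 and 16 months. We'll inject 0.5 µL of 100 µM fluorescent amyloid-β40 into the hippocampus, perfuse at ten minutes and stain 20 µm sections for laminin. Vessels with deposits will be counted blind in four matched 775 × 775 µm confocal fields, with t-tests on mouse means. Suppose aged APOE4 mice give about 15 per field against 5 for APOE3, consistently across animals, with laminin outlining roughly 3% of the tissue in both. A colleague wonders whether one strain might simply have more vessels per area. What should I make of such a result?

I'd start with your colleague's point, because a count per field depends both on how many vessels are present and on the chance that each carries a deposit. For density alone to turn 5 into 15, the APOE4 mice would need about three times as many vessels. Yet laminin outlines roughly 3% of the tissue in both strains. To hide a tripling within the same area, each vessel profile would have to be about a third the size, which would be obvious in the images and is implausible for capillaries already only a few micrometres wide. Even a 20% density difference concealed in that rough figure would leave a 2.5-fold excess per vessel.

Next I wonder about vessel type. If deposits favour arterioles, fields that happened to include more of them could score higher without much change in total laminin area. But the fields are anatomically matched, the counting is blind and the difference is consistent across animals. A systematic threefold imbalance seems very unlikely under those conditions.

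I also ask what a deposit means. Ten minutes after a concentrated injection, it marks peptide retained at the vessel wall, which could reflect slower transport, stronger binding or local aggregation. That limits what I would say about mechanism, but the difference in deposition stands whichever applies.

So I would take the result as a real, roughly threefold increase in vessels retaining injected amyloid-β40 in aged APOE4 mice, about 25 against 8 per mm², which vessel density does not explain. I'd report the laminin area fractions beside the counts to answer your colleague, and describe the finding as consistent with disturbed perivascular handling of amyloid-β. If you also want to say that the difference grows with age, I'd test the age-by-genotype interaction using the 3-month groups.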